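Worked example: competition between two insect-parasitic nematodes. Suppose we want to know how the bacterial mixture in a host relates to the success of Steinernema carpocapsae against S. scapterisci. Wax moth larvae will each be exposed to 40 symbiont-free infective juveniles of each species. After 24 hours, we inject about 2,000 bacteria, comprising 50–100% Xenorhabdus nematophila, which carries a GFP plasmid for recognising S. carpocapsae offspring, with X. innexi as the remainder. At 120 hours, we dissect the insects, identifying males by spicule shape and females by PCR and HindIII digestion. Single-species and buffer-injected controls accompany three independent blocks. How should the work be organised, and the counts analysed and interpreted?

A juvenile entering the larva spends up to a day without its symbiont, facing host defences and beginning to develop. It then encounters the injected bacteria, which multiply, kill the host and become its food. Both species face the same wait in every treatment, so the delay should not create a trend across mixtures.

The X. nematophila cells meanwhile bear the cost of the plasmid and GFP. A growth penalty of a few percent could shift the bacterial ratio severalfold over many divisions, moving the mixture at which the advantage changes hands. Erasing the trend would require a seriously impaired symbiont, which is unlikely for an ordinary marker and would show in the S. carpocapsae single-species controls. The same strain is used throughout, and species identification relies on spicules and PCR, so lost fluorescence cannot corrupt these counts.

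By 120 hours, the founders should be adults and may have produced young. Counting descendants as founders would mix establishment with reproduction, but the large first-generation adults can generally be distinguished by size.

The plan can proceed as designed. Each block should include every mixture and control, with inocula prepared fresh and plated to confirm dose and ratio. Infections should be staggered to keep dissection times equal, and each insect's adults recorded by species and sex, with reference DNA from both species included in the digests. The S. carpocapsae and S. scapterisci counts per insect can then be analysed by beta-binomial regression on the injected X. nematophila fraction, with block as a fixed effect. Absolute counts and insects yielding no adults should be reported too. The likeliest result is a rising S. carpocapsae share as X. nematophila increases, possibly reaching a plateau. Single-species controls at matching mixtures show whether this reflects direct bacterial effects or depends on the competitor. The conclusion concerns adult success against the injected ratio of these strains, while transmission would require counts of emerging juveniles.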